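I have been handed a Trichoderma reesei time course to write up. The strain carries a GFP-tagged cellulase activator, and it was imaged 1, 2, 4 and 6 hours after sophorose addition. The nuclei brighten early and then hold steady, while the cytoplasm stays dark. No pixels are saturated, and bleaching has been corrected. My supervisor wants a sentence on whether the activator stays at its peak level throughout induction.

What did the camera actually count? It counted GFP, which resists proteases and can go on glowing after the activator is destroyed. The dark cytoplasm doesn't reassure me, because free GFP seems to cross this fungus's nuclear envelope poorly. That plateau could hide a decline.

So I need a time-matched Western blot. I'll repeat the induction, freeze biomass as each image is taken, and extract cold with protease inhibitors. I'll load 20 µg per lane and probe with anti-GFP, keeping everything from the fusion down to free GFP at about 27 kDa. An untagged strain will reveal nonspecific bands, a light load from a GFP-only strain will mark free GFP, and a stable fusion will help expose breakdown during extraction.

From unsaturated bands, I'll calculate intact fraction = full-length signal / sum of all GFP-specific bands. If that stays high, brightness is a reasonable proxy. If it falls, I'll report the loading-normalized full-length band, using nuclear fractions for any specifically nuclear claim.

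For now, my sentence is: "Nuclear GFP fluorescence persisted, but the amount of intact activator is undetermined and could have fallen."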